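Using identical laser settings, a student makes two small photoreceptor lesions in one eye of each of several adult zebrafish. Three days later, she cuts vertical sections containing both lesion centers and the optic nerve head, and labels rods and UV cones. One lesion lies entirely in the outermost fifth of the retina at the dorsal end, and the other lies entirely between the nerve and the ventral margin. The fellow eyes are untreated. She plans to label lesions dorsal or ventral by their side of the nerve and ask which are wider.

**1. When does sorting damage by its side of the nerve give a wrong answer?**

The zebrafish optic nerve head lies ventral to the midpoint of the retinal arc. Tissue between those two points belongs to the ventral half but is dorsal to the nerve. Diffuse bright light can put much of its band of rod damage in that stretch, so splitting at the nerve can make a mainly ventral lesion seem dorsal. In that situation, the halves must be defined at half the arc length.

**2. Could that happen to these lesions?**

No. A lesion in the dorsalmost fifth is dorsal to both the nerve and the midpoint. A lesion between the nerve and the ventral margin is ventral to both. Neither touches the stretch between the landmarks, so either divider gives the same labels. Each width is measured between the lesion's own borders and is also unaffected. Her plan is sound, and she can use the nerve as her guide.

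**3. How should she complete the comparison?**

She should first confirm each section's orientation and label the two lesions by their side of the nerve. Next, she should mark both borders of each lesion, separately for rods and UV cones. Where signal fades gradually, she needs a fixed criterion, such as at least a 50% reduction relative to the matching position in the fellow eye.

She then measures the distance between the borders along the curve of the photoreceptor layer, using sections through the lesion centers. For each fish and subtype, she subtracts ventral width from dorsal width and reports the mean paired difference with its confidence interval, treating the fish as the replicate.

The result describes lesion width at these two sites. If she also wants the fraction of cells lost, she must count cells within the lesions and at matching control positions.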